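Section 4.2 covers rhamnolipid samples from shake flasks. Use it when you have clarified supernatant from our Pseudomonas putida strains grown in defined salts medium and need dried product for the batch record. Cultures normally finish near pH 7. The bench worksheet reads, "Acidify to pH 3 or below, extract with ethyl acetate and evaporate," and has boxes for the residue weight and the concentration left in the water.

The words "or below" matter, because overacidifying builds an interphase that apparently retains product.

1. Reserve some supernatant, because recovery needs a starting mass.
2. Bring the rest to pH 3.0, reversing overshoot with NaOH. Stopping well short also thickens the interphase.
3. Extract, centrifuge and quantify the upper layer by HPLC. Even fully depleted water can conceal losses of half or more.
4. Divide organic mass by starting mass, using measured volumes, because some solvent dissolves.
5. For new strains, select the best recovery across pH 2–5, because our target has narrow support.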